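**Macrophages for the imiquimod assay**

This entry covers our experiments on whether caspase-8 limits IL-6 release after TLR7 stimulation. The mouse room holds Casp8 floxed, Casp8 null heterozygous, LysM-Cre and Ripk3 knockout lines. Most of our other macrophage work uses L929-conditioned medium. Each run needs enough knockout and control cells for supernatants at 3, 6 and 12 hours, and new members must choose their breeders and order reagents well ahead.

1. Breed Casp8 flox/flox LysM-Cre donors and Cre-negative littermates, excluding the null allele. Needing just one excision may kill progenitors early and enrich cells that never deleted.
2. Replace L929 medium with 100 ng/mL recombinant M-CSF. Adopt both changes, because their separate contributions are unknown.
3. Leave out Ripk3 deletion and necrostatin-1 during growth. Cells can develop without them, and both mask much of the cytokine phenotype.
4. Pilot first, since other labs report mixed outcomes. Count the differentiated cells and confirm deletion by PCR and immunoblot, as escapers look healthy.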